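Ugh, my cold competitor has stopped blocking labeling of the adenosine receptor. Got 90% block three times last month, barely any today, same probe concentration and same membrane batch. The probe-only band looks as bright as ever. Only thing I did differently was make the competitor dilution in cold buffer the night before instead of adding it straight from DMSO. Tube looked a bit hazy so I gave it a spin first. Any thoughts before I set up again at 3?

Your competitor almost certainly precipitated in the cold buffer overnight, and the spin removed it. The haze fits, and the bright probe-only band says the probe and membranes are fine.

For the 3 o'clock run:

- Discard the overnight dilution. Bring the DMSO stock to room temperature, vortex it, and check that it is clear.
- Add it straight from DMSO into the membranes with immediate mixing, just as you did last month. Make any intermediate dilutions in DMSO too.
- Match DMSO in every tube, ideally at 1% or less, and preincubate for your usual time, or 15 to 30 minutes, before adding probe.
- Run probe alone, probe with fresh competitor, and, if you have one, probe with a different known antagonist for your subtype.

If the block returns, you're done. Sticking to the tube overnight may have contributed, but the fix is the same. If only the other antagonist blocks, your DMSO stock has probably precipitated or degraded, so remake it from powder. If neither blocks, check that the band is still at the receptor's size and try a fresh probe aliquot.

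In future, treat haze as a reason to remake the dilution. To save time on the day, freeze single-use DMSO aliquots, since repeatedly opened DMSO takes up water and holds greasy compounds less well.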